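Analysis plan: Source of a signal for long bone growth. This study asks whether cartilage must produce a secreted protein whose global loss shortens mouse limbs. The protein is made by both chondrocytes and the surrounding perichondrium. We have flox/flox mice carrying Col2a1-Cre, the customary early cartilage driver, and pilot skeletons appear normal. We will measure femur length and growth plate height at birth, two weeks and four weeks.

The usual first analysis would compare mutants with littermates and, finding no difference, declare cartilage production unnecessary. However, chondrocytes that escape deletion could supply their neighbors and conceal a requirement, however early Cre appears. We will therefore make our conclusion depend on measured loss.

At each age, we will assess growth plate chondrocytes with an in situ probe confined to the floxed exon. If deletion is partial, we will add flox/null animals.

We will also induce Acan-CreERT2 shortly after birth, since a later, independent driver can reveal effects that the customary one misses. Controls will include identically treated Cre-only mice. We will score growth after induction and report the fraction of animals affected. Disagreement between drivers will prompt comparison of their efficiencies and expression domains.

Without timely, near-complete loss, we will report only that no growth defect was detected in the named genotype at these ages, leaving a cartilage requirement open. Evidence for such masking is inconsistent across labs, so the analyst should check the probe results before interpreting any negative comparison.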